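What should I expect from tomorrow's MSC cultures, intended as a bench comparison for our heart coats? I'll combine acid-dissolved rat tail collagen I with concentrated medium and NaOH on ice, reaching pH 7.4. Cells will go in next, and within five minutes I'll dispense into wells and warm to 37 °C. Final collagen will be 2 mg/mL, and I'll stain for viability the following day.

Starvation is unlikely overnight, since the gel is made up with medium.

I am adding base to a self-assembling material, which causes trouble if assembly runs ahead of placement. PuraMatrix clumps on neutralization and more MSCs die. Even sonicated smooth, it leaves the heart, probably because it can no longer set there, so we apply it acidic.

Neutral collagen, however, forms fibrils very slowly on ice. Over five minutes it stays liquid, and it assembles in the well when warmed. I'll neutralize as planned, add cells, dispense and incubate for 30–60 minutes before covering with medium. I expect continuous gels containing mostly live cells.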